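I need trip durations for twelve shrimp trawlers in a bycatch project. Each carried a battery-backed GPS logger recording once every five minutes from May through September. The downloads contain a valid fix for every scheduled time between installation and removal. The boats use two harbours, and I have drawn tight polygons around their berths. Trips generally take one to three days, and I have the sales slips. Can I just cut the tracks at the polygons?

Yes, cut them at the polygons. That approach goes wrong when a unit falls silent around a port call, leaving no position inside the harbour, so that two trips merge or an endpoint is mistimed. Your loggers supplied every scheduled fix, so each unloading stop is already in the data and there are no hidden calls to infer.

Sort the fixes by vessel and time, and remove any implying more than about 14 knots. Label the rest as inside or outside a polygon. Start each trip at the last inside fix before departure and end it at the first inside fix on return. Because the polygons hug the berths, travel between boundary and dock is negligible for trips lasting days.

Discard excursions of about four records or fewer, which usually come from a moored boat's position wandering across the edge. Subtract start from end, and allow roughly ten minutes of timing error. As an ordinary check on the code, plot a few tracks and see that return dates agree with the sales slips.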